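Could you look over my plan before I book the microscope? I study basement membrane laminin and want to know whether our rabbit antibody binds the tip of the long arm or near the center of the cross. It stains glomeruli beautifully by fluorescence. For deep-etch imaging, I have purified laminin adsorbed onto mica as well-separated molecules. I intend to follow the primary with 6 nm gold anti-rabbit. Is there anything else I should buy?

A primary followed by a gold secondary is the standard choice, and its weakness appears inside dense matrix. In intact basement membrane it can give very few particles despite bright fluorescence, probably because the cross-linked network hinders the conjugate. There I would use an unconjugated goat anti-rabbit bridge followed by gold anti-goat.

Your laminin, however, lies on mica as separate molecules. There is no network for the gold to penetrate, so go ahead with the reagents you have.

1. Block the surface with BSA to limit nonspecific sticking.
2. Apply the rabbit primary, then wash in PBS.
3. Apply the gold anti-rabbit, trying a few dilutions to keep bare mica clean.
4. Wash, fix in 2% glutaraldehyde, and prepare your replicas as usual.
5. Process a sample without primary alongside the others.

Score particle positions only on molecules whose arms you can trace. Judging from antibody size, a bridge could add up to roughly 10–15 nm between epitope and particle, which would blur your map without solving any access problem.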